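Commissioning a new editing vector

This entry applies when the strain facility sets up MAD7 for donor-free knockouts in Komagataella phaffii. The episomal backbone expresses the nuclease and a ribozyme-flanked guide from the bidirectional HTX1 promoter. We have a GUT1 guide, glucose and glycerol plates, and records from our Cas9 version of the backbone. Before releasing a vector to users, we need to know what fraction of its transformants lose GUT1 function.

Colonies that grow poorly on glycerol arise when the nuclease reaches the nucleus, cuts GUT1, and faulty repair disrupts the gene. The count therefore reflects the nuclease construct as well as the guide.

1. Fuse the K. phaffii Set7 nuclear localization signal to MAD7's C terminus, with no intervening stop codon. Omit SV40, which suits Cas9 but usually gives very few MAD7 mutants.
2. Copy a human-codon sequence validated with Set7 exactly, and prohibit reoptimization, because synonymous versions differ severalfold. Otherwise, compare several or use the developer's E. coli-optimized gene. Retest whenever sequence or signal changes, since they act as a pair.
3. Use the developer's E. coli guide scaffold, which offers a smaller benefit.
4. Transform alongside empty vector. Scarce transformants suggest toxicity, although the mechanism is unproven.
5. Score 40–70 random colonies on glycerol and sequence several. This check matters because the design rules come from one locus and vector system.
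6. Divide mutants by colonies scored. If the fraction is low, revisit the signal and coding sequence as well as the guide.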